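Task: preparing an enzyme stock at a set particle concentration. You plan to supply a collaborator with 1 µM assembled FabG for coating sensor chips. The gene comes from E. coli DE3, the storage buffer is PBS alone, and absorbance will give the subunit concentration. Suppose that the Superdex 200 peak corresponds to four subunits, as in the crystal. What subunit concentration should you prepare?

Hold off on the obvious answer of 4 µM. Without reductant, this FabG is mainly hexameric even though it elutes like a tetramer. For pure hexamer, 4 µM subunits would supply only 0.67 µM particles.

Confirm that your sequence has Cys167, since the hexamer depends on an intersubunit disulfide requiring that residue. Load 10 µg per lane on SDS-PAGE, with and without β-mercaptoethanol. If reduction removes a slower band, include both untreated and DTT-treated samples in the mass measurements.

The divisor must come from those measurements. Use mass photometry at around 100 nM, plus a native mass spectrometry series within 0.15–40 µM that brackets the intended stock. Divide each species' mass by the subunit mass. Then calculate the required subunit concentration as the target particle concentration times the average number of subunits per particle, which gives 6 µM for pure hexamer.

Adding DTT will not rescue the divisor of four, because reduced FabG shifts between dimer and tetramer with concentration. Prepare the stock from the measured composition, and put its variant, buffer and redox state on the tube.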